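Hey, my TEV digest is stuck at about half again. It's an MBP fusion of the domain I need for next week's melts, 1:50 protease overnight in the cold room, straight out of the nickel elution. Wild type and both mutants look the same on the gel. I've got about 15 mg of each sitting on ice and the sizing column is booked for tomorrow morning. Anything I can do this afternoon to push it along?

Yes, add more TEV and dialyse out the imidazole while it cuts. Nickel elution buffer and the cold both slow it down, and with all three looking alike, the mutations are unlikely to be the problem.

- Top up TEV to about 1:20 by mass, or 0.75 mg total per 15 mg of fusion. Use a fresh aliquot, ideally from another batch.
- Dialyse each against 1 to 2 L of 25 to 50 mM Tris pH 8, 150 mM NaCl, 0.5 mM EDTA and 1 mM fresh DTT. TEV needs its catalytic cysteine reduced, and EDTA mops up leached nickel. Add EDTA to the sample before DTT so it doesn't turn brown, and keep the salt higher if your domain needs it.
- Give it two to three hours at about 20°C, then change the buffer and move it to the cold room overnight. Warm 50 µL of each mutant for half an hour first, and keep all three cold if either clouds.

Alongside, dilute a little wild type into that buffer, add TEV at 1:5, and run a gel after two hours at 30°C. If it cuts nearly completely, the main digests should improve overnight. If it still sticks at half, the remainder is probably soluble aggregate with the site buried, which is common with MBP fusions and should show up in tomorrow's void. More protease won't rescue that, so take what has cut and try expressing at 16 to 18°C next time. If the uncut fusion runs as a monomer, a longer linker is the better fix.

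Spin hard before loading in the morning. If your domain is near the size of MBP (about 42 kDa) or TEV (27 kDa), pass the digest back over nickel first to catch whatever is His-tagged. In that case, make the overnight buffer EDTA-free, with 0.5 mM TCEP replacing DTT, and add 20 mM imidazole.

Keep the booking either way. Even half cleavage should leave plenty for melts.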